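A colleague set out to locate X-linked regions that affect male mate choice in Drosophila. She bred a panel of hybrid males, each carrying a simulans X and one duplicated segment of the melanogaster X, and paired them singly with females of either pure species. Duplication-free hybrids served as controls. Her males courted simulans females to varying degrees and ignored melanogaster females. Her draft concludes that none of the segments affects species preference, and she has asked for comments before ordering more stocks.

The conclusion does not follow, because this assay can read zero even when a segment matters. Rejection of melanogaster females probably rests on several redundant cues. A segment that changes the response to one leaves the others in force. The most valuable change is to offer F1 hybrid females, which carry the melanogaster pheromone 7,11-heptacosadiene but are rejected less firmly.

She can breed them by confining melanogaster virgins a few hours old with twice as many week-old simulans males. She should then pilot all three kinds of female with duplication-free hybrids and a few lines. F1 females are suitable if they are courted sometimes but clearly disfavored. Hybrids carrying the whole melanogaster X should reverse the ranking, which shows that the substitute still measures the species difference.

Next she should divide each line's males evenly between F1 and simulans females, keeping melanogaster females for a small check at most. A male counts as courting if he courts in at least three of 30 minutes. With about 15 lines, roughly 80 males per target per line gives 80% power for a gap of 25 to 30 percentage points.

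The comparison must also change. Carriers can court simulans females less than half as often as duplication-free males, possibly because of eye markers or the duplications themselves, so ordinary lines look altered against that control. Within each line, she should subtract the fraction courting simulans females from the fraction courting F1 females and use Fisher's exact test with Holm correction. She is looking for positive differences, with the other lines as her reference.

Any hit should be checked using simulans females perfumed with the pheromone or with solvent alone. Evidence for this design is thin, so overlapping segments are worth testing too. Even then, her draft cannot exclude negative regions, since duplications miss recessive melanogaster alleles.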